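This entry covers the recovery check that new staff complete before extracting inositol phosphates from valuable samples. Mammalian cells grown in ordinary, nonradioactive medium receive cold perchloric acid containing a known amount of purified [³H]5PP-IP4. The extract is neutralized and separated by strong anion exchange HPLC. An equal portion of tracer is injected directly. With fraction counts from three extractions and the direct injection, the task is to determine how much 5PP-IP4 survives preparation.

When cells are metabolically labeled with inositol, an unidentified radioactive species can contribute to the 5PP-IP4 peak, and a complete IP6K knockout is needed to estimate its contribution. These cells were never labeled. Their own compounds give no counts wherever they elute, so use the ordinary recovery calculation.

1. Subtract counter background from all fractions, so that differences in peak width do not bias the totals.
2. Locate 5PP-IP4 using the direct injection, allowing for a slight shift because extract salts can alter retention.
3. Sum the whole peak in each run. No knockout correction is needed, because all the radioactivity came from the added tracer.
4. Leave out any earlier breakdown peaks, because the aim is to measure intact material.
5. Divide each extract's peak counts by those of the direct injection and multiply by 100. Correct for any extract that was not injected, which would otherwise look like a loss.
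6. Report the mean recovery and its spread, since uneven handling would weaken later comparisons between samples.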